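A reference promoter is meant to put bacterial gene activity on a common scale: divide the test promoter's output by the standard's. But the regulator LuxR, with its inducer, can turn the usual standard down. Nobody knows how, and the cells grow normally. Giving both cultures identical treatment thus exaggerates the test promoter's strength.

My note from this is that close matching can expose a control to the very influence I want to measure.

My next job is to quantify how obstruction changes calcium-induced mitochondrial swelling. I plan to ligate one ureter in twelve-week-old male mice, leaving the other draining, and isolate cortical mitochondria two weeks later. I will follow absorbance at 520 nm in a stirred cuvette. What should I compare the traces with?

My closest match would share a body with the injury, so it could shift as well and take part of the effect with it. The draining kidney is my standard promoter, and a healthy appearance would reassure me no more than normal growth does. Its mitochondria can already show low absorbance at two weeks. Since I am looking for a fall, a lowered reference would shrink my effect, and two abnormal preparations might pass as unharmed.

The bacterial fix is to withhold inducer from the reference. I can't shield one kidney from its own mouse, so I need separate, time-matched sham-operated animals. I'll run sham, contralateral and obstructed preparations together at equal protein concentration, record absolute absorbance as well as (initial − final)/initial, and judge both kidneys against sham.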